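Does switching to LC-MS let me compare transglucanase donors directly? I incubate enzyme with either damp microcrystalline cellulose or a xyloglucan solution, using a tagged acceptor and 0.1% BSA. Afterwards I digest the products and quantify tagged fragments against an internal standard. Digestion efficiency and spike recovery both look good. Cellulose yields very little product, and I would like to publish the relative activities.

Your controls show that you measure the product properly, but the bias can arise while it is being made. Cellulose powder offers a surface on which enzyme can become stranded, and 0.1% BSA may block too little of it. Roughly 3% can raise cellulose activity considerably while leaving soluble activity much the same.

Make mixes with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA and try each on both donors. Keep to 20 µl per 20 mg of powder. Remove protein before injection and recheck your spikes. A cellulose-only increase indicates a surface effect; a general increase suggests stabilisation.

Adsorption is likely rather than established, so measure enzyme recovery as well. Leave acceptor-free mixes on powder overnight in a humid chamber, extract with buffer for six hours, and assay the supernatants on xyloglucan. Express each as a fraction of its identically treated, powder-free counterpart. Fractions that grow with BSA support adsorption.

Publish relative activities at the lowest concentration giving nearly full cellulose activity, specifying that concentration and the form of cellulose.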